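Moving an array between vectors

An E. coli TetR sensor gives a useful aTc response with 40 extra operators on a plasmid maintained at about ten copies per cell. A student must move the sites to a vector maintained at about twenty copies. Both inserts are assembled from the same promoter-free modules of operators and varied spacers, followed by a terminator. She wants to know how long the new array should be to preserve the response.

Match the number of sites per cell. The original provides 40 × 10 = 400, so the new plasmid needs about 400/20 = 20 operators.

Counting can mislead when operators are taken out of intact promoters, because bare operators sequester TetR more strongly. Here both arrays already use the same bare modules, so no allowance for context is needed. Build the 20-operator version and confirm its response over the usual aTc range. Include each empty vector as a control, since a backbone can itself change growth and reporter output.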